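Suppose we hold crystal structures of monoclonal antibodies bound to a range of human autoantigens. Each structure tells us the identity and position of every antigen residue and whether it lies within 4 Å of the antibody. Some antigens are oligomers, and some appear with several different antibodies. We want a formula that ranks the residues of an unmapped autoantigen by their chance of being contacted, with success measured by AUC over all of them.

Begin by defining the background as every non-contact residue, including the buried ones. This choice follows from how the labels arise.

Folding tends to place hydrophobic residues inside and polar residues outside. An antibody then covers part of the outside. Positives thus have roughly surface composition, whereas negatives follow q(a) = b × core(a) + (1 − b) × surface(a), with b the buried share. If p(a) is the epitope frequency, the evidence supplied by amino acid a is

L(a) = log[p(a)/q(a)] = log[p(a)/surface(a)] + log[surface(a)/q(a)].

The first term is weak because epitopes resemble other surface. The second carries the strong contrast with the core. An exposed-only background deletes that second term. Estimate L from unfiltered counts, adding pseudocounts and down-weighting redundant sequences.

Because antibodies contact patches, pool the evidence in space: S(i) = Σ (1 − 0.8d/k) × L(a_j), over all residues j whose Cα distance d from i is at most k. The taper is a practical choice. Search k from 4 to 28 Å, anticipating roughly 22 Å.

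Geometry enters through (1 − α)S + αE, where E is minus the neighbour count in the half-sphere facing the side chain. It typically adds just 0.01 or so to AUC. Nor can it fully replace the deleted term, probably because pooled composition describes a region in ways exposure does not. Compute both S and E on the biological assembly, with antibody removed.

Related antigens are not independent, so fit L, k and α within homology-split training folds. Sites bound by other antibodies are not true negatives, so omit them when evaluating. Compare S, E and their mixture on identical folds, averaging per-antigen AUC within families and pairing by family. Examine strong false positives for missing subunits, glycans or membrane.

This argument depends on buried residues being scored. For surface-only ranking it settles nothing, and both backgrounds should be compared using surface-only AUC.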